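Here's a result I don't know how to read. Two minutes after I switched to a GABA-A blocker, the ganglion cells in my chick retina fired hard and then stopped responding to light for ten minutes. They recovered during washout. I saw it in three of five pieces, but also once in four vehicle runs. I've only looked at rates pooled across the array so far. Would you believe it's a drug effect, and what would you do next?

I wouldn't believe it's a direct drug effect yet. Hard firing followed by ten minutes of silence in chick retina sounds like spreading depression, and your vehicle run shows it can happen without the blocker. Disinhibition could make it more likely, but three of five against one of four can't establish that. Recovery during washout proves little, since spreading depression clears on that timescale anyway.

Start with the data you have. Plot each electrode's burst onset against its position, including the vehicle event. Spreading depression travels at roughly 3 mm/min, so electrodes 200 µm apart along its path should fire about four seconds apart. Disinhibition followed by depolarisation block should appear more nearly together, or follow the flow as the drug arrives. Spikes shrinking before the silence can occur with either. If you saved unfiltered data, look for a travelling slow deflection too.

If there is a wave, its origin suggests the fix. A start at a cut edge or fold calls for smaller pieces from tissue that has never folded, and a lighter hold-down. Round off any corners too, as they tend to start waves in chick. A start near the inlet points to the switch, so match temperature, gassing and flow between lines and clear any stagnant solution. Time the delay to the bath with dye to see whether two minutes is simply the arrival time.

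Next, dissect in 5 to 10 mM magnesium, record in about 2 mM, and require 20 to 30 minutes of stable responses. Give each piece a sham switch between identical solutions, then vehicle and drug in random order. Hold the drug on for 20 minutes, because recovery in its presence would argue against sustained block. If you're using bicuculline methiodide, change to 5 to 10 µM gabazine to avoid blocking SK channels.

Count waves as a separate outcome, and measure the drug's effect on light responses in wave-free runs. If waves keep intruding, lower the dose or add 50 µM D-AP5 to all conditions, accepting that you lose the NMDA component.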